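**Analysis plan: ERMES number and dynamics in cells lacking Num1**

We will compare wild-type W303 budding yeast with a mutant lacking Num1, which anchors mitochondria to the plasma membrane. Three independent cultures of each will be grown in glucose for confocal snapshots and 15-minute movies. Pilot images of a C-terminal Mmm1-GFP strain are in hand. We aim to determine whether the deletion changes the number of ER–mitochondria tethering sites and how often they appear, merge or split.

We will use Mdm12, C-terminally tagged at its endogenous locus, as the primary reporter and pair it with a mitochondrial matrix marker. Tagged Mmm1 produces foci separate from mitochondria and without detectable partner subunits in approximately one quarter of cells. Respiratory growth, overall colocalization and mean counts can all look normal despite this. The main danger is following an individual focus that was never a contact, and neither intensity nor longevity is a validated filter.

1. **Acquisition.** Both channels will span the whole cell in 0.25 µm steps.

2. **Association.** Each focus will be judged in individual slices. Adjacency will qualify because ERMES lies outside the labelled matrix. We will fix a distance cutoff beforehand using foci positive for both Mdm12 and Mdm34.

3. **Mmm1 data.** Single-colour pilot counts will be labelled only as Mmm1 foci. In further Mmm1 imaging, every counted focus must meet the cutoff and should ideally contain a second subunit. We will report excluded foci over total foci, and affected cells over total cells.

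4. **Tracking.** Association must hold in every frame. Foci should travel with mitochondria at around 0.4 µm per minute. A new focus must last one minute. Fusion and fission require one minute in each state and confirmation within one plane. Tracks that outlast the movie will give lower bounds on lifetime.

5. **Interpretation.** We expect five or six foci per wild-type cell. Loss of anchoring may cut that by about half while foci brighten and Mdm12 levels hold steady. We will therefore assess mitochondrial shape, focus intensity and protein abundance before attributing a decline to lost tethers.

6. **Limits.** These expectations rest on limited evidence and will be checked in our own strains. Whether untagged Mmm1 forms stray foci is unknown. Association does not establish membrane bridging or lipid transfer, and other tethers will go uncounted.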